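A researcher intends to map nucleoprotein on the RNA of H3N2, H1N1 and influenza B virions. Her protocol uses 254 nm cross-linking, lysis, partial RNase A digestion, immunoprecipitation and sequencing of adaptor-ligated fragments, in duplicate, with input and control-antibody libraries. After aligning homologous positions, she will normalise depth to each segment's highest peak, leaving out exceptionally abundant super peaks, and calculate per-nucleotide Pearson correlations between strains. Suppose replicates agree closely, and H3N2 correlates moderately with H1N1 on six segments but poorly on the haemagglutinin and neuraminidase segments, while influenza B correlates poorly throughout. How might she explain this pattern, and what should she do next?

Let's put relatedness beside the correlations. The six internal segments are generally similar between these influenza A subtypes, their haemagglutinin and neuraminidase segments are highly divergent, and influenza B is distant throughout. Profile similarity is tracking sequence similarity.

Could peak heights mislead us? Pearson correlation ignores overall scaling, so normalisation is harmless, but relative heights matter. To explain this pattern, the same sites would need substantially different heights specifically in the divergent segments. With super peaks excluded and replicates agreeing, we would expect that mainly to soften the correlations, and comparing peak positions will check it.

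Cross-linking, RNase A and ligation also have sequence preferences, which replicates share. If digestion or ligation dominated, we should see the same peaks in the inputs, although that would not exclude cross-linking bias.

Our likeliest explanation is that nucleoprotein association is non-uniform and shaped by local RNA sequence or structure, so it diverges as the RNA does. For influenza B, a different nucleoprotein and uncertain alignment may contribute. Next we should call input-corrected peaks, compare their overlap with shifted profiles, and plot local agreement against sequence identity in confidently aligned regions. Then we can compare base composition, including uridine content, and predicted structure at shared and strain-specific peaks.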